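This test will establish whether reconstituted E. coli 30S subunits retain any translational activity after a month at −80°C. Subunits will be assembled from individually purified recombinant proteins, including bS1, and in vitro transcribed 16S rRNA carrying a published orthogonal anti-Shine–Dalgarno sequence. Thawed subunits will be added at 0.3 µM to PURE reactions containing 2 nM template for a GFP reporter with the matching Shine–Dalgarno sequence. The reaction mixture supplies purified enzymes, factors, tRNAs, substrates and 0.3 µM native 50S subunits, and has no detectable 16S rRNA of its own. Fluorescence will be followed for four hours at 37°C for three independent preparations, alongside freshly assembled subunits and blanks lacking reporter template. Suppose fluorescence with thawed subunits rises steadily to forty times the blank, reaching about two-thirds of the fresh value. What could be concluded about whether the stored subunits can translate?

A steady rise to forty times the blank requires a source of fluorescence that accumulates and depends on the reporter template. Background from the reagents would appear in the blank too, and transcription alone cannot make GFP fluoresce. The signal therefore reflects newly made protein, and the issue is which small subunits made it.

Native 50S preparations can carry residual 30S subunits, and a blank without template would never reveal them, because they would have no reporter to translate. Here, however, the mixture containing those 50S subunits has no detectable 16S rRNA, and every functional 30S subunit needs a copy. Any trace below detection would also carry the wild-type anti-Shine–Dalgarno sequence and initiate poorly on the orthogonal message, although how poorly differs between labs, with leak ranging from undetectable to about 10% of normal expression. Contaminants that are both scarce and mismatched are not a credible source of so strong a signal. Nor is the reconstituted material a likely route for native subunits, since its RNA was transcribed in vitro and its proteins were purified individually. A reaction with template but no added 30S would measure the mixture's residual activity directly, but these facts leave it little chance of changing the interpretation.

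The comparison with fresh subunits supports a looser statement than the number suggests. GFP output depends on chromophore maturation and on the reaction's supply of energy and substrates, so two-thirds of the fluorescence need not mean that two-thirds of the particles survived. Some particles might also regain an active conformation on warming to 37°C. Neither possibility undermines a test for any retained activity, because subunits that work once thawed into ordinary reaction conditions have retained it in the sense that matters. Three independent preparations also guard against one unusually good assembly.

It can be concluded with high confidence that the reconstituted subunits still translate after a month at −80°C, yielding about two-thirds as much reporter signal as fresh subunits under these conditions. The experiment supports that conclusion as designed.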